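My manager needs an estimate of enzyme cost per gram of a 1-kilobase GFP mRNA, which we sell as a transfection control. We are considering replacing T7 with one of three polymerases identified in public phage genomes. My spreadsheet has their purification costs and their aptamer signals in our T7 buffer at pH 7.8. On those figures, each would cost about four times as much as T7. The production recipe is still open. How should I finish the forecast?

Remeasure the yields first, because every cost depends on them. Polymerases mined from genomes sometimes have a steep optimum near pH 6.5. Missing it can inflate the apparent enzyme requirement about two- to sixfold, which could explain your entire gap. The evidence is sparse, so check before budgeting any saving.

Run all three and T7 at 37 °C in 40 mM MES at pH 6.5 and HEPES at 7.5, setting pH warm with NTPs and magnesium added. Do not substitute 7.0, where most of the improvement may remain hidden. Read fluorescence after dilution into a shared neutral dye buffer. If a candidate stays weak, scan pH 6 to 9 by half units.

Next, make the GFP mRNA at each enzyme's best pH, since fluorescence does not convert reliably into grams. Quantify the purified product and measure its intact fraction by denaturing electrophoresis. Then use:

Enzyme cost per usable gram = enzyme cost per reaction ÷ (grams of RNA × intact fraction).

If removing double-stranded RNA adds expense, measure that too, including T7 at matched pH.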